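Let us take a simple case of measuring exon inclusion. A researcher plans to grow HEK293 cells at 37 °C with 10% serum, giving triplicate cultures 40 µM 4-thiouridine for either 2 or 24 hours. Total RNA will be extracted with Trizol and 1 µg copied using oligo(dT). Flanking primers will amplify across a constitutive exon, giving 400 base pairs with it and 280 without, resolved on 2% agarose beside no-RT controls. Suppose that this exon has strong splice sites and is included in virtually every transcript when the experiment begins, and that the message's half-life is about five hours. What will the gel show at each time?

The first consideration is how much of the message is made during labelling. With a five-hour half-life and steady expression, about 24% is new after 2 hours and about 96% after 24 hours. Any effect on splicing would therefore be diluted by old RNA in the early sample but almost fully visible in the late one.

Could 4-thiouridine itself cause skipping? It enters pre-mRNA and can alter base pairing and protein binding, including at uridine-rich polypyrimidine tracts. At 40 µM, however, it replaces roughly a few percent of uridines at most, so most copies of any particular splice signal contain no substitution. Strong sites also tolerate small changes in affinity. A clear lower band would require skipping in roughly 5–10% of messages, which is unlikely for this exon. Weak, alternatively spliced exons would be more susceptible.

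Prolonged exposure can also disturb ribosomal RNA production and slow growth. That might reduce RNA yield at 24 hours, but equal RNA input largely compensates, and such stress is unlikely to override strong constitutive splice sites. PCR may favour the shorter product somewhat, but hardly enough to turn trace skipping into a major band.

The gel should therefore show a single dominant 400 base pair band at both 2 and 24 hours in all three cultures, with the 280 base pair band absent or barely detectable and the no-RT lanes blank. Inclusion should remain essentially complete, even though nearly all the message at 24 hours was made in the presence of the label.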